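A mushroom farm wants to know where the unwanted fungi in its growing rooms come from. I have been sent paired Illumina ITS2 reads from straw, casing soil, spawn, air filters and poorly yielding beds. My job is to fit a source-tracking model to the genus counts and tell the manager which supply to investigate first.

The model can only trace fungi that reach the table. Trichoderma is an obvious candidate here, and its forward reads can collapse in quality about halfway along. Standard DADA2 filtering and merging could discard nearly all of them. I would then match beds to sources using the leftover genera, and might blame the wrong supplier. A looser maxEE is unlikely to help, since bad tails also spoil merging.

So the reads come first. I'll remove primers and read-through, then give all libraries the same paired-end Trimmomatic pass, SLIDINGWINDOW:5:20, before any filtering. Intact pairs go into filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, followed by fresh error learning, denoising and merging.

I also want a table made without that pass. Comparing merged-to-raw fractions and genus counts will show what came back, and whether long amplicons lost their overlap and need a gentler cut. Support for this approach comes from few fungi, so I'll ask for cultures from the beds as a check. Only then will I fit the source model.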